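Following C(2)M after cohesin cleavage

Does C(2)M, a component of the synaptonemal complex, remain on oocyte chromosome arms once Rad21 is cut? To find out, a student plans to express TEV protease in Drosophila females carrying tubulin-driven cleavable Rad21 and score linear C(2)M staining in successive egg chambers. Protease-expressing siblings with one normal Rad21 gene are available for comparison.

Use uninduced females of the same Rad21 genotype to define how long C(2)M normally stays. Although null/+ females dismantle the complex on schedule, cleavage in heterozygotes produces about half the full advance, so a sibling reference would understate the loss. Score those siblings as their own group, together with null/+ and protease-only controls for dosage and toxicity. Agreement between laboratories is incomplete, so verify the pattern with your own staining. If the siblings lose C(2)M early and both controls are normal, classify them as partial loss and measure from uninduced females.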